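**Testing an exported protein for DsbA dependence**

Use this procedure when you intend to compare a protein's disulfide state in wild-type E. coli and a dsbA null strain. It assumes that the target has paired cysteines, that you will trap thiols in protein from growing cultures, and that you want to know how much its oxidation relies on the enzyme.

1. **Grow each strain both shaken and in a completely full 15 mL screw-cap tube.** Aerated mutants keep OmpA and some other substrates substantially oxidized, so even matched flasks understate their dependence. Much of this oxidation requires oxygen during growth. My own hunch is that air reacts with the cysteines directly.

2. **Start with duplicates in any new background, medium or growth phase.** What holds for one strain in minimal medium may not carry over.

3. **Harvest straight into ice-cold trichloroacetic acid, 10% (w/v) final.** Acid preserves the thiol state, so later handling can take place in air.

4. **Alkylate every sample alike and run a gel shift.** Uneven labeling can mimic a change in oxidation.

5. **Compare flask with flask and tube with tube.** This separates the deletion's effect from that of oxygen supply.

6. **Read both comparisons before rejecting a target.** A modest change in flasks can belong to a real substrate. When tubes increase the strain difference and the wild type stays oxidized, retain them for all further work on that protein.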